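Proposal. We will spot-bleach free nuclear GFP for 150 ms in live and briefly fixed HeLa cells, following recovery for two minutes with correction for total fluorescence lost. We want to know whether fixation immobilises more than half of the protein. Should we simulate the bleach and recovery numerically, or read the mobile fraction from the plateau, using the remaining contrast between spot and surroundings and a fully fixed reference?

Review. A simple summary of possibly mixed molecules invites caution, because a slow minority can distort a fitted rate. In nuclear FRAP, a few percent can lower a one-component D while the fast D is unchanged. Labs disagree about that pool, so anyone comparing coefficients should check residuals with the bleach timing modelled.

This proposal, however, asks only whether most molecules stop moving. A pool diffusing at about 1 µm²/s evens out well within two minutes and is correctly counted as mobile. It may be present, but cannot change the answer. Use the plateau, and compare the lasting contrast with that of the fully fixed reference.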